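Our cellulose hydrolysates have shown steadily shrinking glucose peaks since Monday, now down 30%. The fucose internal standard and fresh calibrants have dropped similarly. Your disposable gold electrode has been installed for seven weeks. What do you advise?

Replace the disposable electrode first. Seven weeks is beyond its usual life with carbohydrate waveforms, which is roughly two to four weeks depending on type. Since fucose and fresh calibrants have fallen too, the problem is in the instrument rather than your hydrolysis, and a steady decline fits a worn gold surface.

Turn the cell off, stop the flow and fit a new electrode with a new gasket of the correct thickness. Wear gloves, avoid touching the gold and do not polish it. Restore flow before switching the cell on, confirm that the four-potential carbohydrate waveform is selected, and allow 30 to 60 minutes for the baseline to settle. Then inject a mid-level standard three times. Areas close to last week's, agreeing within about 2%, confirm the diagnosis.

If the response stays low, check these in order:

- The reference electrode may have drifted, shifting the applied potentials and shortening the gold's life. Check it in pH 7 buffer, and replace it if it will not calibrate, is more than about 30 mV from an unused one, or is over six months old.
- The eluent may be wrong or contaminated, especially if retention times or background have moved. Make it fresh from 50% sodium hydroxide and degassed water, and wash the column with 200 mM hydroxide. If you add base after the column, check that flow too.
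- The autosampler may be injecting too little, particularly if replicates scatter. Purge the syringe and look for leaks or a partly blocked needle.

Recalibrate once the response is stable. Results since Monday may be usable if bracketing standards passed after fucose correction, but reinject any with small peaks or failed checks. From now on, chart the raw fucose area, because the ratio hides this kind of decline, and keep a spare electrode. If none of this restores the signal, send us the electrode lot number and chromatograms from before and after the drop.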